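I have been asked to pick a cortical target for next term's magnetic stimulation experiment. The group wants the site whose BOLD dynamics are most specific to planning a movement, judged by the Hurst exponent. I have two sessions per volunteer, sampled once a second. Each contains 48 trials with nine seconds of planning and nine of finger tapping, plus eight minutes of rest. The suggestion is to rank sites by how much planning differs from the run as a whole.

Nine samples cannot give me an exponent, so I will have to join the planning periods. That spoils the suggested ranking. Short, phase-locked pieces generally give a higher H once joined, perhaps by a few tenths, and end up near segmented rest. I could send the coil to whichever site reacts most to my editing. I need comparators that have been edited too.

For each parcel, I will take nine volumes from every planning cue and string them together in trial order, making 432 points per session. Tapping gets the same treatment. From rest I will cut 48 nine-volume pieces and join them in random order.

Then comes detrended fluctuation analysis. I subtract the mean, take the running sum, divide it into windows of s points and remove a quadratic from each. The root-mean-square of what remains is F(s). After averaging F(s) over the two sessions for each parcel and condition, I fit log F against log s. The slope is H, and I must use one range of small scales that looks straight in all three conditions.

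My shortlist will contain parcels where planning differs both from tapping and from segmented rest. Nearly equal cortical averages would not discourage me, since they can conceal large local contrasts.

Before handing it over, I will scramble individual volumes and look for H near 0.5. Scrambling whole pieces may leave it high. I will also see whether the spectral exponent is roughly 2H − 1, allowing for distortion from nonstationarity.

The rise rests on little evidence and may fail in heavily engaged motor areas, so I will measure it here. Two untested controls seem worthwhile: refitting the uncut runs over my scales, and cutting rest on the real trial schedule. My recommendation will describe short-scale structure around planning, possibly including adjacent events, and make no claim about long-range memory.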